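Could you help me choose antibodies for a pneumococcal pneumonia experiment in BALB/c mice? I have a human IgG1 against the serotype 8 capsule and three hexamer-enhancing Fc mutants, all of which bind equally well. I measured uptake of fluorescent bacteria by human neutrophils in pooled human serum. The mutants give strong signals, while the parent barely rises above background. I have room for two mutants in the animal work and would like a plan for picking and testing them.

Repeat the titration in 2.5% BALB/c serum before you choose. That is enough mouse complement to support uptake by human neutrophils. A parent that looks nearly inactive in human serum can work in mouse serum and protect mice, so your screen may exaggerate the mutants' advantage.

Run 2.5% IgG/IgM-depleted human serum alongside, diluting all four antibodies twofold from 8 µg/mL. Opsonize for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Give each serum its own no-antibody and irrelevant IgG1 controls, and repeat every candidate in that serum heated at 56°C for 30 minutes.

Using raw mean fluorescence within each serum, divide the parent concentration by the mutant concentration giving equal uptake. Choose from the mouse curves, favoring mutants that also work in human serum.

Expect the mutants to stay ahead, possibly by much less. The evidence is limited to one antibody family, so check by giving mice the parent at the mutant dose and at three times that dose. Follow bacteremia and survival separately in each sex.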